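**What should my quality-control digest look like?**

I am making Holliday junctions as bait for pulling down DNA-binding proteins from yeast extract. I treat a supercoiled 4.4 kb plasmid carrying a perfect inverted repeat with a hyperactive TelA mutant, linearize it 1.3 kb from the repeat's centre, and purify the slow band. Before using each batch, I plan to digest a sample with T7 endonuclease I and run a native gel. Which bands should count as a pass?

**Best answer**

Expect mainly 3.1 and 1.3 kb, with the smaller band staining more faintly. These are the individual arms, measured from the repeat's centre to each DNA end.

The usual model, in which two opposing strands are cut, predicts two-arm pieces of 4.4, 6.2 and 2.6 kb. Requiring those could make you discard good bait. Junctions made by hyperactive TelA at perfect inverted repeats tend to fall into single arms, as though all four strands were cut, even with just 3 units for 10 minutes at 30 °C. Redesigning the centre to be asymmetric is no dependable remedy, because one such site can give either pattern.

Include two controls. Run purified bait without nuclease, since ordinary telomere resolution also yields 3.1 and 1.3 kb pieces. Then digest unreacted linear plasmid to exclude cutting at the repeat itself. If both are clean, conversion of the slow band into arms is consistent with real junctions.

This expectation rests on qualitative gels from one lab, and overdigestion remains possible. Try less enzyme and a time course on your first batch.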